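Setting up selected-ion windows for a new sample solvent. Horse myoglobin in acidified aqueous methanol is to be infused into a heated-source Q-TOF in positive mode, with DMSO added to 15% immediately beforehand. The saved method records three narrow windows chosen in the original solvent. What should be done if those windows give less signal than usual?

Look toward higher m/z before assuming suppression. Above roughly 3% DMSO, this protein's average charge falls, ending about one to three lower near 15%, so the strongest peaks may now lie outside the saved windows. Record the entire envelope, leaving extra room on the high side. Because laboratories report differing results, confirm the shift by infusing without DMSO, with 15%, and without again after flushing. If average charge moves by more than the two DMSO-free runs differ, recentre on the strongest adjacent states in DMSO. Otherwise, keep the saved windows.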